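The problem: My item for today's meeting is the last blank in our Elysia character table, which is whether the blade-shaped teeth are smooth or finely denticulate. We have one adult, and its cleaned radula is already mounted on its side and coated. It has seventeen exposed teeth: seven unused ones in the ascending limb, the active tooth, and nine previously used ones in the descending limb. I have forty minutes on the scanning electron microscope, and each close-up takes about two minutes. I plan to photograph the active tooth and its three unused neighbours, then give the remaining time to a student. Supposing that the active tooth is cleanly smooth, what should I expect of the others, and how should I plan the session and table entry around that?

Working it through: A smooth active tooth could simply be worn, but your three unused neighbours would test that. Coating could also hide denticles, although a normal coat of ten or twenty nanometres should not bury projections hundreds of nanometres across. Neither worry calls for a different plan.

What bothers me more is what those four teeth sample. They were made consecutively, so they represent one short stretch of the animal's life. From general knowledge of sacoglossans, teeth form in a single file and are retained after use, and their shape can change with growth and diet. Your nine descending teeth are therefore a record of what this slug made earlier, and they need not be worn copies of the active one. The four youngest teeth, which you would also skip, record what it made last.

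Could wear have made the old teeth useless? Each works for a limited spell before retirement, so the oldest has not necessarily suffered more abrasion than the most recently retired. Wear can remove denticles or leave irregular chips, but it is unlikely to carve an evenly spaced row. A smooth used tooth would be ambiguous, whereas a regularly denticulate one would change your entry even if all four planned images were smooth.

I would therefore expect the immediate neighbours to be smooth, with much less confidence towards either end. Denticulate older teeth are a real possibility, though I cannot give you reliable odds. Four close-ups take eight minutes and all seventeen take thirty-four, leaving six for setup and an overview. Those extra twenty-six minutes are worth spending on your only specimen.

Keep the whole slot and rebook the student. Photograph all seventeen by position, taking your planned four first and the oldest next, in case you run late. If every readable edge is smooth, enter smooth for one adult. If denticles occur only on unused teeth, enter denticulate with probable wear. If older teeth bear denticles while fully formed unused ones lack them, enter both states as variation within one radula.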